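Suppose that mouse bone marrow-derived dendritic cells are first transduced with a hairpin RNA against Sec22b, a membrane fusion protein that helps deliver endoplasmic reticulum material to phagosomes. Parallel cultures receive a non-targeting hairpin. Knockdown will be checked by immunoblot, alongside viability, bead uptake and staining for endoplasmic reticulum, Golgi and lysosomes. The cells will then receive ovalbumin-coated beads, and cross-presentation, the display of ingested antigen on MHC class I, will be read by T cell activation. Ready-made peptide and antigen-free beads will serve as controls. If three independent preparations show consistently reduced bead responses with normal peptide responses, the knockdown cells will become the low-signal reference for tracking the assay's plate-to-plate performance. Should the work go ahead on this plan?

What does a low-signal reference have to do? It must give a reproducibly reduced response in the same assay, so that a shift between plates means something. I need to judge these cells against that purpose.

The hairpin is my first concern, because it can silence partly matching transcripts as well as Sec22b. One non-targeting control cannot exclude that, and an immunoblot only shows that the intended protein fell. Would it matter? If the conclusion were that Sec22b is required for cross-presentation, I would want a rescue experiment. Here, a consistently low response is equally useful whichever transcript is responsible, so a rescue would not change the decision.

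Could losing Sec22b do broader damage? It also works in traffic between the endoplasmic reticulum and Golgi, so its loss might disturb MHC class I delivery or general cell health. Dying cells would make an erratic reference. However, viability, uptake and organelle staining look for gross disruption, and normal peptide responses show that the cells can still display antigen and stimulate T cells. A subtler trafficking defect could remain without spoiling their use.

What about transduction and the beads? The vector can mature dendritic cells, changing how they ingest and process antigen, but the non-targeting cultures receive the same treatment. Beads can carry innate stimulants, and antigen-free beads reveal whether the particles alone trigger the readout. Any free peptide in the ovalbumin would bypass processing and narrow the gap between cultures, making acceptance harder rather than falsely easy.

Finally, might the reference vary too much to track anything? Primary cultures and knockdown depth do differ between preparations. Yet adoption depends on three independent preparations behaving consistently, which tests that very property. Within a preparation, the same cells spread across plates will expose plate differences directly.

The work should go ahead as planned. I am fairly confident that cells meeting these criteria will serve as a useful low-signal reference, whatever the precise cause of their reduced response.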